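**Comparing editing efficiencies**

A hasty reader of week-old HIV reporter infections might decide that a drug fails to block integration. Untreated T cells lose viral copies over time, probably because cells expressing them are outgrown. If the drug also silences the virus, treated cultures keep their copies, and the gap closes.

Yeast surviving on two overlapping fragments of an essential gene can likewise look healthier than they should. One night without selection can restore the full protein, probably through recombination followed by outgrowth. Both measurements drift towards whichever cells carry the lighter load.

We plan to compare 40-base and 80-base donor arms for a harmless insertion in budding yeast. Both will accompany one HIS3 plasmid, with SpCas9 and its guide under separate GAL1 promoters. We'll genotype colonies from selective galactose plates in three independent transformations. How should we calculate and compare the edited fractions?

The load here is cutting and repair, and the repeated promoter resembles the overlap between fragments. Recombination between the copies probably removes editing machinery, giving large, poorly edited colonies. Sampling those would depress both fractions and could conceal a better donor. Continued selection protects the split-gene strain, but is unlikely to help here because the marker seems to survive.

1. Plate sparsely and pick all plates at the same age, four to five days at 30°C.
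2. Because there are two GAL1 promoters, take small colonies, even though the insertion is harmless. This preference doesn't apply to single-GAL1 vectors.
3. Genotype at least twelve per plate from outside the donor arms, plus several large colonies scored separately.
4. Compare donors using each transformation as one replicate, and label the result as editing among small colonies.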